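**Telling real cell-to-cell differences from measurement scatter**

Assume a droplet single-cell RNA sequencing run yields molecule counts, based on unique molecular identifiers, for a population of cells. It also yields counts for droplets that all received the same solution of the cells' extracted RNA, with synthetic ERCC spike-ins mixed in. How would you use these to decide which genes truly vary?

**Best answer:** Correct for droplet totals first, since they explain most apparent excess noise in raw control counts. With n control droplets, gene totals N_i and one transcript's counts k_i, calculate M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1). Poisson sampling gives V/M around 1.

In some such controls, genes land there while ERCCs land higher, so an ERCC curve exaggerates technical noise. Results vary across labs, so compare yours at equal mean count, μ. If genes are near 1, use V = M, omitting ERCCs if they're elevated.

**Reply:** How much can I trust that? What if my genes are high too?

**Answer:** It describes near-Poisson controls well, though it can be slightly low for abundant genes. Its accuracy at finding biological variation isn't established, and solutions miss noise from cell lysis. If control genes clearly exceed 1, fit V/M = 1 + φμ to them alone, φ being the extra noise. For cells, begin with that curve or 1 + 0.01μ, whichever is higher, and keep genes well above it.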